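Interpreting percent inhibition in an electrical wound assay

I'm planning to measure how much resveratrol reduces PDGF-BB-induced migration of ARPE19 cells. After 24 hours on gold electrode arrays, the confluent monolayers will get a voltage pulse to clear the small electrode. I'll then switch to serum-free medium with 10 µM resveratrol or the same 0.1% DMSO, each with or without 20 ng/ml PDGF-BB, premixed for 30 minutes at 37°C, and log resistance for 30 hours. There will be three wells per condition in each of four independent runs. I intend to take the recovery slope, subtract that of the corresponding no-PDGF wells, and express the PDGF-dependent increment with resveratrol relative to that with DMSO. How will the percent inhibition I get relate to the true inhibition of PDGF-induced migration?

Resistance rises as living cells cover the cleared electrode, so cells that were dying or detaching would slow the recovery just as less motile cells would. The question is whether 10 µM resveratrol is likely to do that over 30 hours.

It is a modest dose for confluent ARPE19 cells, which are robust and tolerate serum-free medium well. Resveratrol toxicity generally becomes a concern at several times this concentration, roughly 50 to 100 µM and above. Your design would also reveal it. The wells with resveratrol but no PDGF receive the same exposure, and a sickened monolayer would give poorer basal recovery or a falling resistance compared with DMSO alone. Any small effect on slope that is shared with and without PDGF is removed by your subtraction, and the solvent is matched throughout. Lost viability is therefore unlikely to distort the result appreciably.

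Your percent inhibition should be a fair estimate of the true inhibition of PDGF-induced migration, within experimental scatter. Take the slopes from the rising part of each trace, before it plateaus, when cells are crawling in from the edge of the small wound. Then calculate 100 × (1 − increment with resveratrol / increment with DMSO). For example, a resveratrol increment that is 40% of the DMSO increment means 60% inhibition. Average the three wells per condition, calculate one value per run, and report the mean and confidence interval across the four runs.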